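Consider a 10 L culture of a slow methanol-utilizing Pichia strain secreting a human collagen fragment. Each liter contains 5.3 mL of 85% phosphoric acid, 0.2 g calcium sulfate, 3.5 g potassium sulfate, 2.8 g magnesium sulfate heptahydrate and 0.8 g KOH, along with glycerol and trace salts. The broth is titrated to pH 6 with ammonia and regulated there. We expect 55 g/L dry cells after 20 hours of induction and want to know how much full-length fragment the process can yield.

Begin by adding 5 g/L ammonium chloride, ahead of titration and inoculation. The reason follows from a charge balance.

1. The acid supplies 78 mM phosphate, which carries about 1.1 negative charges per molecule at pH 6.
2. The sulfate salts balance themselves, and KOH covers 14 mM of the phosphate charge. Ammonium covers the remainder.
3. Hence, in mM, ammonium ≈ 1.1 × phosphoric acid − KOH + ammonium from added salts. The recipe alone gives about 70 mM.
4. Dry cells are roughly 8% nitrogen, so this builds only 12 of the intended 55 g/L. The rest depends on a pump that cannot sense nitrogen.
5. At 53.5 g/mol, the supplement contributes 93 mM, raising the reserve to about 165 mM.

The timing follows from irreversibility. Unsupplemented cultures can lose all their product to sudden proteolysis, so a harvest gel may show nothing despite good secretion.

The balance establishes the small reserve, but its link to protease release remains unproven. Test the dose with ammonium assays and reducing gels every few hours from the glycerol feed. If cleavage continues with ammonium plentiful, shorten induction and lower the biomass.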